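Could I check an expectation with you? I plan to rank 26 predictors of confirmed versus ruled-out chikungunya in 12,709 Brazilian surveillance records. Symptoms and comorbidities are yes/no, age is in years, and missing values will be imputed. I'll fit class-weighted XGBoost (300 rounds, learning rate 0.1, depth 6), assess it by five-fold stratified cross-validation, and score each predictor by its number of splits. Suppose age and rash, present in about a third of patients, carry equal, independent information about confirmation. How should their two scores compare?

Let's start with what a split can do with each predictor. Rash has one possible cut, so once we have used it, it cannot be used again further down that branch. Age offers around a hundred cuts, and we can split on it repeatedly along the same path. Even if both carry equal information, we need several steps to trace an age trend and only one to capture rash.

Now let's size the effect. With 300 trees of depth six, we have room for up to 18,900 splits. At a learning rate of 0.1, we will probably capture most of the main effects in the first few dozen rounds, after which the trees increasingly fit noise. At each node, age gets many chances to find an accidental improvement, while rash gets one. We then count each trivial split as fully as an important one. For the scores to stay similar, we would need regularization that removed most of those weak splits, and nothing in these settings does that. Cross-validation checks the predictions, but the same counting bias recurs in every fold.

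So we should expect age to score far above rash, as a rough estimate by several-fold to tenfold, and quite possibly to rank first overall. That gap would not show that age is more informative. To compare them, we should use held-out permutation importance or the change in held-out log loss when each is dropped, with early stopping. Adding a shuffled copy of age would show how many splits it earns with no information at all.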